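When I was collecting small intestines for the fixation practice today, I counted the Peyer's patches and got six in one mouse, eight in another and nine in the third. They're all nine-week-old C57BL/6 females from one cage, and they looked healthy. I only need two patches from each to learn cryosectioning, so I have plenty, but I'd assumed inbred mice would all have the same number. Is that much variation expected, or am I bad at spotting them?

Yes, that variation is expected. C57BL/6 mice usually have roughly six to twelve visible Peyer's patches. Their formation before birth is partly random, so even genetically identical cagemates differ. Anyone can miss a small one, but your counts don't suggest a spotting problem.

For your sectioning practice:

1. Choose the two plumpest patches per mouse, and keep each in about 5 mm of flushed intestine.
2. After fixation, leave them in 30% sucrose at 4°C until they sink, usually overnight.
3. Blot them and freeze in OCT with the tube standing on end, so sections show both dome and follicles.
4. Cut at 8 to 10 µm at about −20°C.

Trim one end close to the patch and put that end down, so you reach it quickly.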